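If you stain one cell's mitochondria and later see the colour in its neighbour, you naturally assume that mitochondria have moved. But dye seeps from rinsed cells for hours, and the neighbour's own mitochondria take it up. You can score transfer where none occurred.

Now think of a whole mouse, injected with cells carrying radioactive zirconium. Its bones light up on the scan, partly because dead cells release zirconium and bone traps it. At both scales, the marker makes a journey of its own and we misread its destination.

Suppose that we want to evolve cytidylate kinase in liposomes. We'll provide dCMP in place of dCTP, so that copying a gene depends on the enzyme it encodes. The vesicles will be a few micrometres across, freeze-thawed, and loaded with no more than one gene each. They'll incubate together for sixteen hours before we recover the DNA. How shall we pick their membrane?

Once again, we are judging each container by something small that could have arrived from next door, which inflates the number of apparent positives. Producer vesicles are our labelled cells, nucleotide is our marker, and inactive vesicles are the neighbour or the bone. With guanylate kinase, inactive genes do amplify beside producers, probably because nucleotides leak despite their charge. For our enzyme, we should suspect weakened selection and test for it.

We can't wash out a product that hasn't been made yet, and a tube has no kidneys to clear it. So we tighten the membrane, starting with 30 mol% cholesterol in our expression lipids. Prepare active and inactive vesicles separately, with and without cholesterol. Incubate them alone and mixed one to one after the last thaw, with DNase outside, and quantify each gene by qPCR. Cross-feeding should appear as extra inactive DNA in the mixture. Pick the membrane that most favours the active gene while still yielding enough to recover.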